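Staining brain sections for RNA is supposed to show where a receptor gene has been deleted. According to my reading, an area can look nearly untouched while many of its neurons have no receptor currents. The colour is nonlinear, and expressing cells probably hide the others.

In immunology, ready-made peptide is used to check that drug-treated cells can still display antigen. T cells can respond fully even when display molecules have declined, probably because so much peptide saturates them. In both cases, what survives seems enough to cover for what is gone.

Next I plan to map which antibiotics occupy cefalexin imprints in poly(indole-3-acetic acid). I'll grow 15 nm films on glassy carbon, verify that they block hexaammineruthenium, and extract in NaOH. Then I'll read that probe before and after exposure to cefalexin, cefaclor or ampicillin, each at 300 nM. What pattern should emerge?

Again I'd be looking for a loss with a signal that the remainder can sustain. Unblocked routes to the carbon are my expressing neurons, and the fast probe is my excess peptide. I expect little change with any drug, cefalexin included. I could wrongly list cefaclor and ampicillin as non-binders, though both bind these imprints.

The initial blocking test offers no protection, since extraction opens and thins the film until it barely restrains hexaammineruthenium. Unlike the peptide, the probe needs replacing rather than titrating. Ferricyanide remains restrained, so its smaller peak responds to binding. I'll use 10 mM at pH 7.4, confirm that extraction restores only part of the bare current, and incubate for 30 minutes without probe. Each drug gets fresh imprinted and non-imprinted films, compared by fractional drop.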